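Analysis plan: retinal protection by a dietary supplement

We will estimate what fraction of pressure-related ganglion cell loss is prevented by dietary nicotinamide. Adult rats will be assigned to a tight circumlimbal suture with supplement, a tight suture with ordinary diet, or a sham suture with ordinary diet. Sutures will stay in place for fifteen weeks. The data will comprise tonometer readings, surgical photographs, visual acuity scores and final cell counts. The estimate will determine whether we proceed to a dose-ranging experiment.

The fraction protected is (T − U) / (S − U), where T, U and S are the mean counts in supplemented, untreated and sham animals. It depends on S representing normal pressure. A sham loop that lies flat can cause hypertension within three to five weeks, even in adults. The resulting cell loss would lower S, shrink the denominator and exaggerate any protection. We will therefore validate the shams first.

1. We will photograph very loose pilot loops and monitor them for at least five weeks. Those remaining normotensive will define our fit, as no gap size is established.
2. Surgeons will place 8-0 nylon 1.5 mm behind the limbus through five or six subconjunctival anchors, using a slipknot plus three simple throws. Finished sham loops must show visible gaps above the conjunctiva or be redone, regardless of forceps clearance. Tight loops must resist easy forceps passage.
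3. A two-minute reading near 45 mmHg will confirm a tight suture. A normal value will not qualify a sham.
4. All groups will undergo weekly awake tonometry at a fixed hour through week fifteen.
5. A sham will qualify if at least 80% of its readings are below 20 mmHg. We will check this cutoff against baselines and lock it before surgery. Each eye's trajectory will be reviewed before counts are unmasked.
6. Failed shams will be reported and excluded. They will not join the untreated group, because gradual and immediate hypertension can differ in their inflammatory responses.
7. Enrollment will allow for about a quarter of shams failing, a weakly supported figure that we will revisit after the pilot. The animal will be the unit of analysis, since fellow eyes tend to respond together.
8. We will then calculate the fraction protected, with a confidence interval from resampling animals. Acuity will be compared with both qualified shams and baseline, because loose sutures can themselves impair it.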